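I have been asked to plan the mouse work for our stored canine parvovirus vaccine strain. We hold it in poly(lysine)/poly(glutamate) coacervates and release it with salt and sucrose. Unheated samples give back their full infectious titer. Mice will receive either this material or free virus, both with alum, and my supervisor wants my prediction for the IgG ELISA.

My prediction is less IgG from the released virus. Full titer tells me that the capsids can enter cells, which says little about immunogenicity. The polypeptides go into the syringe too, and although polycations can be adjuvants, I should count these as likely interference. They might cover epitopes or compete for alum, and the release solution might also affect alum. None of these mechanisms is proven, and the evidence is narrow, so I need an unheated pilot.

At matched antigen and alum doses, I will compare free virus in buffer, free virus in release solution, that mixture plus polypeptides, and coacervate-derived virus. Successive comparisons estimate the effects of vehicle, polymer and encapsulation. I will add a polypeptide-only control. At the bench, I will look for leftover droplets and compare antibody binding in solution and adsorption to alum.

I will titrate sera against native virus and report the ratio of geometric mean titers, released over free. I can call immunogenicity preserved only if the lower confidence bound clears a margin we set beforehand.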